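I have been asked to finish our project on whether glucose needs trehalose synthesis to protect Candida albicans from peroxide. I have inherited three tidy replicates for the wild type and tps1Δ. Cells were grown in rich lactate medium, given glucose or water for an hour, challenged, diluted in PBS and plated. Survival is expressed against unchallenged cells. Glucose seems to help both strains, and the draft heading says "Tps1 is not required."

Before I keep that heading, I need to know what happened in the dilution tubes. This mutant can die within 20 minutes in PBS, apparently from hypoosmotic shock. Won't the unchallenged control absorb that? Only if equal fractions survive dilution. Calling that fraction d, I have measured true survival × d(stressed)/d(unstressed). Peroxide or glucose could shift d identically in every replicate, so tidiness proves nothing.

I'll hold both strains, from every treatment, in PBS, growth medium and 1 M sorbitol for 20 minutes, or my longest handling time, then divide each colony count by the medium count. If sorbitol gives good recovery, I'll repeat the experiment using it for all dilutions and washes, wild type included, and plate promptly.

I also need matched prototrophs and a lower peroxide dose for the mutant, identical with and without glucose. Under those conditions I expect its apparent protection to vanish or reverse, although three simultaneous changes won't let me credit the diluent alone. No established factor can rescue the old counts. The heading comes out for now.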